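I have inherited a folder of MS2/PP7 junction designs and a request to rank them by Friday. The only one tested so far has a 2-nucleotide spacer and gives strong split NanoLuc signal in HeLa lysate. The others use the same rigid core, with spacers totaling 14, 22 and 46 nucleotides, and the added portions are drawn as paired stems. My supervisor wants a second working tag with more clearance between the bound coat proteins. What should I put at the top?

The essential thing is to count how many base pairs each design adds to the working tag. Subtracting its two nucleotides leaves 12, 20 and 44. Those fold back to make both strands, so my starting counts are 6, 10 and 22 pairs. I will fold the full sequences to make sure.

With 33 degrees and 0.28 nm for each pair, the 14-nucleotide spacer shifts a hairpin by roughly 198 degrees and 1.7 nm. The 22 shifts it by 330 degrees and 2.8 nm, and the 46 by 726 degrees and 6.2 nm.

That puts the 22 on top, since it is nearly back in register and only moderately farther out. I expect partial brightness. The 46 is also in register, but two turns is a long extrapolation and it may be faint. The 14 goes last and could match the blank. Treating its twelve new nucleotides as twelve steps would have put it near a full turn and first on my list. I cannot rely on floppy protein linkers to forgive that error.

To test the ranking, I will step through 0 to 24 added nucleotides in twos. If only distance matters, the readings will keep sinking. If rotation matters, they will sink and climb again. I need that check because the model has support from just one family of scaffolds.

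I will compare MS2 first with PP7 first before spending time on stem lengths or linkers, as the wrong order can be completely dark. Any future reporter change will mean checking nearby spacers again.

On the plate, I will use low-affinity SmBiT and normalize to wells without RNA. Each hairpin alone and a mutant that cannot bind should stay at baseline, while a flexible tag shows what I need to beat. An RNA titration will let me choose one common input below the point where excess RNA splits up the reporter halves. I will examine any dark tag for misfolding too.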